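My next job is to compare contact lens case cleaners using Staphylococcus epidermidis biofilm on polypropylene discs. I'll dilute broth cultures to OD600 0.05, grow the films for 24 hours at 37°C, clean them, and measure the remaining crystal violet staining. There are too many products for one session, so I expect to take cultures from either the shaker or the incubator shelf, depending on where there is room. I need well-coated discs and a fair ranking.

A quick ranking could reward a cleaner for having been tested on a thinner film. Equal starting ODs do not ensure equal biofilm: Acinetobacter baumannii, for instance, forms much more on glass after a static starter than after a shaken one. I don't know whether this staphylococcus does the same on plastic, so I should find out before choosing where my cultures grow.

I'll divide one culture into two 24-hour starters, one still and one shaken, with matching broth, tubes and volumes. I'll bring each to OD600 0.05, using 0.05 × final volume ÷ measured OD600 as the starter volume. After 24 hours on the discs, I'll compare staining, subtracting the reading from discs kept in sterile broth. I'll do that on three different days.

If the still starter is higher each time, I'll use it. If not, I'll pick the one that varies less. Should the schedule rule out this check, I'll go with still starters. Every product will then get that one starter condition, with uncleaned discs in each session.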